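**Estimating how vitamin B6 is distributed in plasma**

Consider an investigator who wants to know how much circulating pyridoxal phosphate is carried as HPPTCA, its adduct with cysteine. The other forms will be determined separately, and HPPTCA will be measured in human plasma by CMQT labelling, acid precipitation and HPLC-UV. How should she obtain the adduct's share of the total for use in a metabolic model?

Hold the labelled, acidified samples and calibrators for about five hours at room temperature before centrifuging and injecting them. The HPPTCA peak needs that time to reach its plateau, where it remains for at least 48 hours. The nearly unchanging cysteine peak is no guide to its progress.

Premature injection of samples understates the adduct's share, and premature injection of calibrators overstates it. Either error passes into the model. Divide the molar HPPTCA concentration from fully reacted preparations by the sum of all forms, HPPTCA included, and enter that fraction.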